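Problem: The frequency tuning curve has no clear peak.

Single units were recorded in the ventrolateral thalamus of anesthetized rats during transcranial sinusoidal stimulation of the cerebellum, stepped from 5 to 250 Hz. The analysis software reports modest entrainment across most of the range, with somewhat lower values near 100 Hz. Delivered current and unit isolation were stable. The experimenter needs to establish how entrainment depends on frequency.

Likely cause: Units may be firing at two opposing points in the cycle, as they often do near the most effective frequencies. Standard phase-locking values then collapse through vector cancellation. Switching to pairwise phase consistency does not help, because it cancels too.

Remedy: Export the spike phases θ and view each unit's histogram at every step. Calculate PLV2 = |mean(exp(2iθ))|, which merges opposing peaks, alongside PLV1 = |mean(exp(iθ))|. Accept a response if either exceeds the conservative threshold of 4.2/√N, where N is the number of spikes. Among accepted responses, PLV2 > PLV1 indicates bimodality. Redraw the tuning with both measures and the bimodal fraction. A rise in PLV2 where PLV1 sags points to strong locking that the software missed.

Verification: Residual harmonics and spikes lost at both current extremes can give the same picture. Use moving cycle-averaged template subtraction, then compare spike shapes around the cycle. For each peak, divide the slope of unwrapped phase in radians against frequency in hertz by 2π. Expect about 5 ms, and suspect artifact if the delay is near zero.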